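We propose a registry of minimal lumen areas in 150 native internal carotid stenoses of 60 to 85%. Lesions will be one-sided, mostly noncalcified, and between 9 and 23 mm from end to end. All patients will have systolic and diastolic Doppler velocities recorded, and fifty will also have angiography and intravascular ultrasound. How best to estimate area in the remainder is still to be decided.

Reviewer's comment: The applicants must infer one dimension from a signal while another dimension varies widely. Where both raise the signal, an abundance of one is mistaken for the other. Psychologists meet this when stubborn choices of a once-rewarded option are counted as exploration.

Lesion length could similarly be counted as tightness, leaving the registry with lumens too small for its long lesions. Resistance would suggest slower flow, but from around 7 mm, longer stenoses can show higher velocities at a given area. Why remains unknown, and centres report differing results.

I recommend recording total length L in millimetres for everyone. Start from area in mm² = 0.31 × L/(peak systolic velocity − 2.02), with velocity in m/s, leaving out lesions near or below 2.02. In the fifty reference patients, check whether lengths from the duplex neck scan agree with angiography, refit velocity against length divided by area, and check by cross-validation that area errors no longer follow length.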